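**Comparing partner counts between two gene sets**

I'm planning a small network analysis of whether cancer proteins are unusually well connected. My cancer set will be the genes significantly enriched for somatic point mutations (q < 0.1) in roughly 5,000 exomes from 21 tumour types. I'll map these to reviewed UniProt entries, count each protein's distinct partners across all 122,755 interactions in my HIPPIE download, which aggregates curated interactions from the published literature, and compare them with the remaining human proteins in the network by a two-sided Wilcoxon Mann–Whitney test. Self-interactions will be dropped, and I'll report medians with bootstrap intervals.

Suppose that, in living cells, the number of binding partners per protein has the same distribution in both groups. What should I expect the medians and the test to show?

Inside a cell, a cancer protein meets and releases as many partners as any other protein, by assumption. None of those encounters enters HIPPIE directly. The protein must first be chosen for an experiment, expressed or extracted, and retain its partner through the assay, after which someone must publish and curate the result.

That journey differs sharply between the groups. A protein such as p53 is used as bait repeatedly, across cell types, stresses and washing conditions. Each attempt can capture another transient partner, or one first met in the lysate. An obscure protein may appear only in a few screens. Counting distinct partners removes duplicates, but new contacts keep accumulating with attention.

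Selecting genes from exomes might seem to avoid this, since sequencing ignores reputation. However, it recovers TP53, KRAS, PTEN, EGFR and many other intensively studied genes. With roughly a couple of hundred cancer proteins against over ten thousand others, even a modest shift in counts would be detectable, and the disparity in attention is large. Bootstrapping merely resamples that bias.

The cancer set should therefore show a clearly higher median, as a rough estimate twofold to severalfold, with a very small p-value and probably separated intervals, despite identical connectivity in cells. This would establish only that more partners have been recorded. To address the biology, repeat the comparison within a systematic screen such as HuRI, restricted to proteins actually tested, or use controls matched for publication count and use as bait. The gap should then shrink substantially or disappear.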